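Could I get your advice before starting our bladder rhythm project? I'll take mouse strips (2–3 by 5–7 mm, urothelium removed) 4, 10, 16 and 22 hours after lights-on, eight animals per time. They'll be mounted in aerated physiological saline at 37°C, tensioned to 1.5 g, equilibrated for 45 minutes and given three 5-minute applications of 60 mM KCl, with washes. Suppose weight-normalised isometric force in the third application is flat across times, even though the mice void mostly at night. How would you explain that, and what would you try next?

The obvious reading is that the muscle's capacity to contract when depolarised doesn't vary much over the day. That fits with nocturnal voiding, which depends on waking, drinking, urine production and the threshold of the voiding reflex. KCl on a strip without urothelium bypasses all of those.

Could too little stretch be hiding a rhythm? The strips would need to be so slack that their contractions were barely measurable. But 1.5 g is about 15 mN, a substantial preload for mouse strips this size. Even somewhat below optimal length, force would fall by a similar fraction at every time, so a proportional difference would remain. I'd keep that tension.

Next, at the same four times, I'd run carbachol concentration–response curves for muscarinic sensitivity and field stimulation for nerve-evoked contraction, both normalised to KCl. Then I'd compare strips with the urothelium intact. Those test the control steps where a rhythm could still lie. The flat result itself holds: depolarisation-evoked contractility is about the same across the times sampled.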